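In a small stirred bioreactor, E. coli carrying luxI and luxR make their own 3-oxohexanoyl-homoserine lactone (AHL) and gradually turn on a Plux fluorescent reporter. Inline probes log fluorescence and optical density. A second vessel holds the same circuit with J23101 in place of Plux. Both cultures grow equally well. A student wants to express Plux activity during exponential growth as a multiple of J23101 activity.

The usual approach divides the first vessel's activity by the second's, but LuxR plus self-made AHL can repress J23101 and inflate that ratio.

Question 1. Why doesn't the effect cancel between equally healthy cultures?

Answer. It is promoter-specific and can leave growth unchanged. Losing a fraction r of reference activity multiplies the ratio by 1/(1 − r), so a halved reference doubles the answer.

Question 2. What should the student divide by?

Answer. Since AHL is unavoidable, she needs a J23101 reference without luxR, keeping the backbone, reporter, ribosome binding site and junction. She averages background-corrected S = (dF/dt)/OD over exponential growth and reports S(Plux)/S(reference), stating its LuxR and AHL status. She measures the cassette's burden separately by comparing AHL-free strains with and without luxR.

Question 3. Given the limited evidence, how can she confirm repression here?

Answer. In strains lacking luxI, she tests J23101 with and without LuxR, each with and without added AHL. With LuxR present, r = 1 − S(AHL)/S(no AHL). Specific repression requires both components and spares a PlacIQ control.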